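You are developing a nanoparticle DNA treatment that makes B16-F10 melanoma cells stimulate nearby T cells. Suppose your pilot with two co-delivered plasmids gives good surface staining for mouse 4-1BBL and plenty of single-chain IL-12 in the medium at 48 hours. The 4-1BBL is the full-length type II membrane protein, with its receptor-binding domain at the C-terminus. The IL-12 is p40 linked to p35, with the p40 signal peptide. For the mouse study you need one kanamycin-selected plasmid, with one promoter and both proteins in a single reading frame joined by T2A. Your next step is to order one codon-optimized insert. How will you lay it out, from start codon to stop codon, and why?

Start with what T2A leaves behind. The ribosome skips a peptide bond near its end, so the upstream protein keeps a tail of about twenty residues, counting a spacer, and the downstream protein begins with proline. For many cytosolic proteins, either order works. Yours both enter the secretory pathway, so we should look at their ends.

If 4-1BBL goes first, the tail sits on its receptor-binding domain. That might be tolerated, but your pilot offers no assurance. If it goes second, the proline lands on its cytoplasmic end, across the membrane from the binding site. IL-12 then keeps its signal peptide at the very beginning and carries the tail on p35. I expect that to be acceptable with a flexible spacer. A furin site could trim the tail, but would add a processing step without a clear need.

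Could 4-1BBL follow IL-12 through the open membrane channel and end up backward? It might. Skipping separates the chains, but need not release the ribosome from the membrane, and the ligand has to leave its first residues in the cytosol. Your pilot never tested that situation. Only in first position does 4-1BBL begin translation as it did on its own plasmid.

So one order risks a hindered binding end, and the other risks a ligand that never appears outside. Deduction does not rank those. What has been found experimentally with such constructs, though from few protein pairs, is that the downstream ligand can lose nearly all surface expression even while the cytokine is secreted well. Faulty insertion is a possible cause, but is unproven. An upstream ligand tends to reach the surface despite its tail, so I would accept the tail.

The insert should run from a Kozak context and start codon through full-length 4-1BBL without its stop, then T2A, then IL-12 with the p40 signal peptide, p40, the existing linker and mature p35, ending in the only stop codon. Check surface ligand by flow cytometry at 48 hours against the pilot plasmids, because an IL-12 ELISA would miss its loss. I am reasonably confident in this order, although the remnant could weaken signalling.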